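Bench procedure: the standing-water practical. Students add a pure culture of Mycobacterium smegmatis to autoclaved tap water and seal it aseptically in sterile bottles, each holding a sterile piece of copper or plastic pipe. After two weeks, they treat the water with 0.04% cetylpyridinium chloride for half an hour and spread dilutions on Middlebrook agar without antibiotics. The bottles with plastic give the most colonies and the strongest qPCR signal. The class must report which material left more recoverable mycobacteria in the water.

1. Consider what else could grow. Standing water gives misleading counts when it holds so many other microbes that those surviving decontamination take over the agar. These bottles began sterile and received one species, so there are no such competitors.
2. Count the colonies as mycobacteria, since identifying them to correct the total would change nothing.
3. Calculate CFU/mL as colonies × dilution factor ÷ milliliters spread, so that different dilutions are comparable.
4. Compare replicate bottles as usual. If they agree, report that plastic left more recoverable mycobacteria.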